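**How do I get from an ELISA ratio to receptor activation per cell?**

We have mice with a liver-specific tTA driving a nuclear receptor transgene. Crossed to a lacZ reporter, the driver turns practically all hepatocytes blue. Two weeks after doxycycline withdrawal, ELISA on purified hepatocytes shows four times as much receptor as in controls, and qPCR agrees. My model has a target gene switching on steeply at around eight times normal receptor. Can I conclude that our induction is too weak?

**Best answer**

You could end up rejecting a line in which some hepatocytes are well past your switch point. ELISA and qPCR both average over cells, so their agreement says nothing about how the receptor is distributed. The lacZ shows where tTA works, but a different transgene may accumulate in far fewer cells.

Immunostain the receptor in induced and control livers at the same age and two-week time point. Find hepatocytes independently of that signal, using a nuclear counterstain and morphology, so that negatives count too. If their intensities all rise together, fourfold is reasonable and your conclusion follows from the model.

Otherwise, set a cutoff from the controls and score the positive fraction, f, per mouse. With similar cell sizes and baselines, and the remainder unchanged, the positives average R = 1 + (4 − 1)/f. Should f be 0.2, R would be 16, twice your switch point. Weak induction below the cutoff would make that an overestimate.

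Run the model for positives and negatives separately, then combine the outputs in proportion. Your line may prove uniform, but the reporter can't tell you that.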